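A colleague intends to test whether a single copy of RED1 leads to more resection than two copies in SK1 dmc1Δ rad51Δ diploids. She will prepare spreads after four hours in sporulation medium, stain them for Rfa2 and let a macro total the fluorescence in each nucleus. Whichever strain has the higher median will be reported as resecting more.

The macro will include large DAPI-poor Rfa2 clumps, which increase with reduced Red1 in this background and are frequent even in rad50S cells that cannot resect. The medians therefore cannot rank resection. She should tally clumps separately from foci and tracks in at least 100 Zip1-positive nuclei per strain, alongside a matched rad50S control. For the ranking, she should run a CCT6 Southern blot, take the fraction of lane signal above the parental band, subtract the 0 h fraction, and interpret the result with separately measured break levels.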